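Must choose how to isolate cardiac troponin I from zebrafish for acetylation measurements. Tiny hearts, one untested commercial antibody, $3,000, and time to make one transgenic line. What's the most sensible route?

I'd enrich myofilaments from adult hearts, cut troponin I from a gel, and measure acetylation by mass spectrometry. It is abundant enough that you probably need neither the antibody nor the line.

1. Pilot with 10 to 20 hearts. Homogenize cold in 75 mM KCl, 20 mM imidazole at pH 7, 2 mM magnesium chloride, 2 mM EGTA and 1% Triton, with protease inhibitors, 1 micromolar trichostatin A and 10 mM nicotinamide.
2. Pellet the myofibrils, wash twice and dissolve in SDS buffer. Avoid urea, since carbamylation complicates acetylation analysis.
3. Excise roughly 20 to 30 kDa. Ask the core to report paralogs, coverage and acetylation, using a second protease if needed because trypsin overfragments this lysine-rich protein.
4. If sites are detectable, run targeted measurements on at least three independent pools per condition. Allow around $600 for the pilot and $1,800 for comparisons, subject to quotes.

Test the antibody on spare pilot material. If acetylated peptides are too scarce, scale up, adding immunoprecipitation from a high-salt extract if the antibody works.

Make the line only if both approaches fail. I'd then tag troponin T and recover native troponin I with it under nondenaturing conditions. A terminal tag can reduce a protein's acetylation, and although troponin I might tolerate one, you only get one line. Use Tol2 with the myl7 promoter driving FLAG-tagged tnnt2a, allowing about six months. Check that the fusion runs clear of troponin I and incorporates into sarcomeres, since unincorporated complexes may be acetylated differently.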